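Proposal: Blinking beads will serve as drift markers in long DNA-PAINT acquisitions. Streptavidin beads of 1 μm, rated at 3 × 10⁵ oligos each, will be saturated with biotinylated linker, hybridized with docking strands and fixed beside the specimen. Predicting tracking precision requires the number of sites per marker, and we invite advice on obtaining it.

Review: The only figure offered is a storage capacity, whereas performance depends on sites that a probe actually visits. Capacity includes positions that stay empty or out of reach, so predictions built on it tend to be optimistic. Here it would promise frequent blinks from markers that may be too quiet to track.

Such beads can present just hundreds of sites to imagers, about a thousandth of their rating, possibly through crowding, although this has not been tested. The authors should count binding events over whole beads, using HILO with an astigmatic lens and starting at 500 pM imager for 30 minutes. They should simulate the events expected from different site numbers, at their imager's on-rate and off-rate, and invert the relation bead by bead. Tracking precision should be predicted from those counts, with that same on-rate.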